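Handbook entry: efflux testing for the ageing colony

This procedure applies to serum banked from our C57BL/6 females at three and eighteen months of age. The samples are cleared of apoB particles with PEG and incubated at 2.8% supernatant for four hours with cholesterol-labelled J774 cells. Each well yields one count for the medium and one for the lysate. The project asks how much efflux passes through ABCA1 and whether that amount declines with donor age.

The donors are mice, which makes the ABCA1 signal small. Of 10-12% efflux from stimulated cells, anticipate roughly 1 percentage point, severalfold less than experience with human samples suggests.

1. Give every serum at least three wells pretreated with 0.3 mM cpt-cAMP for 16-18 hours and three untreated wells. The untreated wells measure the other routes, which dominate.
2. Include lipid-free apoA-I in both conditions. Its severalfold rise confirms induction even when serum barely responds.
3. Express medium counts as a percentage of medium plus lysate counts, then deduct the matching serum-free blank to remove background release.
4. Report treated minus untreated efflux as the ABCA1 proxy, beside both totals. Equal totals can conceal unequal ABCA1 components.
5. Calculate its standard error, sqrt(s1²/n1 + s2²/n2), from each condition's standard deviation and well count, because noise can approach the signal.
6. Compare ages using one difference per animal. Keep negatives, since dropping them inflates the mean.
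7. Size the full run from a trial plate. The anticipated 0-2 point range is thinly supported, so your own values take priority.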